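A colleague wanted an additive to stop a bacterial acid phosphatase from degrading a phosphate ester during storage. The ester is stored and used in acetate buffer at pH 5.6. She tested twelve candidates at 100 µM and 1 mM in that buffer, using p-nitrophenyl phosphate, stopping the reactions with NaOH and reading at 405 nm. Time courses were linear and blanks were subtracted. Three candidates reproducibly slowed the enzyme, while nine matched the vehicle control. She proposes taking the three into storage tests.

Go ahead with the three candidates and set the other nine aside. An acidic screen can miss inhibitors when the aim is to find ligands generally, or to use them at another pH, because a compound that looks inactive or stimulatory in acid may inhibit at pH 8. Such projects need both conditions before anything is rejected. Here, however, the ester is stored and used at pH 5.6, exactly where she measured. Inhibition that appeared only in alkaline buffer would protect nothing, so her screen answers the question and needs no second pH.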